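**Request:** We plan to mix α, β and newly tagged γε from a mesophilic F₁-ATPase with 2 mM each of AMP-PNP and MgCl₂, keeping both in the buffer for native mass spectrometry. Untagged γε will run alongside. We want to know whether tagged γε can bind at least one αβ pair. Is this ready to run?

**Reply:** You're using a tool built to block one activity, and those can disable others that depend on the same structure. A double mutation meant to stop the scaffold protein TKS5 binding lipids, for instance, also breaks a protein association, making lipids look indispensable for its localisation.

AMP-PNP can have its own second effect. In one F₁ it gives nothing above α₂β₂γε, while ADP and ATPγS give full rings. Other labs' findings vary, so anyone counting complete rings should check each ligand.

To mislead you, though, that loss would have to affect the step you're scoring. It concerns the third αβ pair, and your question is answered by the first. Whether the series ends at two pairs or three, any such complex containing tagged γε means yes. Send the samples as planned, with AMP-PNP.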